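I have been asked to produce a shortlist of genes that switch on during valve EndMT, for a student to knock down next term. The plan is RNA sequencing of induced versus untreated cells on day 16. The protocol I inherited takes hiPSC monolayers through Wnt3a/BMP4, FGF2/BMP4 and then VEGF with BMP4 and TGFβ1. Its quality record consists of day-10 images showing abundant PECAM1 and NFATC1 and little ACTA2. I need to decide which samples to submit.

My shortlist depends on the untreated cells still being endothelial at harvest, and those images cannot tell me that. Cells specified with BMP4 and TGFβ1 can drift until their transcriptome resembles the induced one. Real EndMT genes would then rise in both arms and fall off my list.

With no record of stability, I will rederive. Day-4 progenitors will go onto Matrigel at 100,000 cells/cm², with 10 µM Y27632 for one day. Their medium will be E6 with 100 ng/mL VEGF-165 and no other specification factor, renewed on alternate days. At day 10, controls will stay on that dose, while the induced arm will exchange VEGF for 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

This recipe rests on a single line, and neither results nor drift timing agree across labs. I will therefore submit day-10 samples too. Before ranking anything, I need untreated day-16 samples to cluster with them, away from induced samples, with no large increase in COL1A1, POSTN, CDH2 or TWIST1. I will also warn the student that bulk expression cannot distinguish conversion from overgrowth.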